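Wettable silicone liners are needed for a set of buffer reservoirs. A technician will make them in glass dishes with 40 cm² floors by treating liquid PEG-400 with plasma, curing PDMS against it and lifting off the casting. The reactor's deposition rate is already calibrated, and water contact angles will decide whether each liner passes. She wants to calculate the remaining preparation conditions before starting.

Thin the PEG to 20–30 μm before treating it. Plasma creates a skin with wrinkles 40–100 μm tall, whose troughs therefore descend 20–50 μm. In deeper liquid they probably lack floor support and collapse, leaving hydrophobic silicone, so merely covering the dish is insufficient.

Mass equals density times area times depth, so 1.123 g/cm³ × 40 cm² × 0.002–0.003 cm gives 90–135 mg. Plasma-activate, weigh and flood the dish, then vacuum-drain it inverted at 35° until reweighing shows that remainder. Floor support is inferred, so verify transfer with droplets.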